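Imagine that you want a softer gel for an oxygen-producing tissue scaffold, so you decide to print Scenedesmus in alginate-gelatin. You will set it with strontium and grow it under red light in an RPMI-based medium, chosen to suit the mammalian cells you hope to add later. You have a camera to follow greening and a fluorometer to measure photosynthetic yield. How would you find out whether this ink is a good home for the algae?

Give some of the prints five minutes in the algae's own medium the moment crosslinking finishes, and compare them with prints transferred directly. Otherwise you may reject a perfectly good ink because of how you changed the liquid.

Here is what we know. Take one particular Scenedesmus strain in alginate-methylcellulose, under red light. Move it straight from strontium into supplemented RPMI mixed 3:1 with TRIS-phosphate medium, or TP, and it will not grow. Within four days you cannot detect any photosynthetic yield. Yet the prints start out looking normal, and most of the ingredients seem innocent. Five minutes in TP beforehand prevents the failure, for reasons no one has worked out. Your gelatin ink lies outside that knowledge, so you have to check it.

Start by making TP with 0.75 g/L sodium nitrate substituted for ammonium chloride, which practitioners find harmful to the mammalian cells. Print at least nine algae-only constructs from one batch. Crosslink them for ten minutes in 70 mM strontium chloride, remove the bath, and divide them equally three ways.

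One set goes directly into the RPMI medium. Another goes immediately under TP for five minutes, and then into the RPMI medium. Use a clock, please, because in the original ink thirty seconds preserves only about a fifth of normal yield. The last set lives in TP as your control.

Now compare colour and yield on day four and again on day seven, remembering that soaked algae may take that long to recover fully. You are finding out whether there is a transfer problem, which is all this comparison can tell you about it.

Did even the control fail? Troubleshoot the culture and start again. Did only the control grow? Test your medium. If both transferred sets thrive equally, drop the extra step. And if the soaked set does better, write the soak into your protocol and judge the ink on those prints.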